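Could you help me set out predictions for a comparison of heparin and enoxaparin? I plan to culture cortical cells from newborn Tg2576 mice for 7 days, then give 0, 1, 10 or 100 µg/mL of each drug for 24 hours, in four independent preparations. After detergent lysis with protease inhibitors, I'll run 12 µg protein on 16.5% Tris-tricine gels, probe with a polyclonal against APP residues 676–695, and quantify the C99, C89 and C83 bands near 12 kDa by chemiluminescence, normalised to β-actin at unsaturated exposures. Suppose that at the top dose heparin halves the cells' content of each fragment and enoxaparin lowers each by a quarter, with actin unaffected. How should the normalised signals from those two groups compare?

I'll start with what the signal measures. With equal protein loaded, actin unchanged and exposures in the linear range, each band's ratio to actin should track the cellular content of that fragment. The antibody recognises the C-terminal tail shared by C99, C89 and C83, and comparing each fragment with its own untreated control cancels any consistent difference in transfer or detection.

My main question is whether the bands near 12 kDa are really those fragments. An unchanging cross-reacting protein would pull both results towards control. If it supplied half the untreated signal, for example, the true values of 0.50 and 0.75 would read as 0.75 and about 0.88. That much background seems unlikely here. Tg2576 cells overexpress Swedish mutant APP, the antibody targets a defined sequence present in all three fragments, and 16.5% Tris-tricine gels suit this size range. Phosphorylated forms can overlap neighbouring bands, but since every fragment falls by the same proportion in this scenario, mixing or swapping them would leave the fold changes intact.

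I also wonder whether these highly charged drugs could interfere with the measurement itself. They would have to carry over in enough quantity to alter the protein assay, extraction or blotting. Most of the drug leaves with the medium, SDS disrupts its binding to proteins, and actin normalisation corrects modest loading errors. Heparin also binds the APP ectodomain, well away from this epitope, so I see no reason to expect masking.

I would therefore predict that, at 100 µg/mL, each of C99, C89 and C83 will read about 0.50 of its matched untreated control with heparin and about 0.75 with enoxaparin. The heparin signal should be about two-thirds of the enoxaparin signal, or equivalently enoxaparin about 1.5 times heparin, with the proportions among the three bands unchanged.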